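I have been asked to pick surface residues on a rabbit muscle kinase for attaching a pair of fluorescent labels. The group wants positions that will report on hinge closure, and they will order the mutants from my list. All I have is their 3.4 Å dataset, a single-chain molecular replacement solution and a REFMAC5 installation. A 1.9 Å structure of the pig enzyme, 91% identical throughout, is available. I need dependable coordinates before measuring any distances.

First I will put MAKE HYDROGEN NO in every script. I would normally regard riding hydrogens as free, since they bring no extra parameters, but at worse than 3 Å REFMAC5 tends to finish with R free about half a point higher when they are present. Nobody has pinned down why, and it is not universal. If clashes trouble me, I can run the job both ways.

The X-ray weight stays automatic, because fixing it low usually fits worse.

My label distances depend on the hinge angle, so I must not simply inherit the pig conformation. I will start with 40 cycles under ProSMART restraints from that structure, with jelly-body off (EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02, EXTERNAL DMAX 4.2). That output then gets 20 cycles with only jelly-body restraints, at sigma 0.01, so our data can draw it away from the reference.

Before choosing residues, I want better Ramachandran statistics and a clean difference map around the hinge. Any site in doubtful density comes off my list.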